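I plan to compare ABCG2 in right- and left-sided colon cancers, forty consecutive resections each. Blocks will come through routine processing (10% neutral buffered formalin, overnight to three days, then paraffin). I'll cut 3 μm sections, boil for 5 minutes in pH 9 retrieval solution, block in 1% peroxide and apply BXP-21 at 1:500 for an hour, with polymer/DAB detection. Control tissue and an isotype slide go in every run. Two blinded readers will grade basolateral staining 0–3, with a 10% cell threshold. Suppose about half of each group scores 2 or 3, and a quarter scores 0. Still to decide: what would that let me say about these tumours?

Your fixation times span roughly 16 to 72 hours, so it is worth asking whether longer cross-linking could mask ABCG2 and create the zeros. Formalin reaches the first few millimetres of an opened bowel within hours, and its initial binding largely levels off at around a day. Further cross-linking is slower, and masking that resists heat retrieval at pH 9 is generally a concern over weeks. To explain your zeros, an extra day or two would have to erase staining in about twenty tumours. To conceal a 20-point difference between sides, it would have to, say, downgrade half of all long-fixed positives while falling mostly on one side. Neither is likely with consecutive cases in one laboratory. Five minutes of boiling is fairly short, but clear membrane staining in half the tumours and your controls would argue that it suffices.

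The larger limit is resolution. Twenty of forty gives a rough 95% interval of 35–65%, and the difference between sides is uncertain by about 22 percentage points either way. One or two cases shifted by fixation would contribute only 2.5–5 points.

You could therefore take the result at face value. Basolateral ABCG2 varies considerably among these cancers, with moderate or strong staining in about half and none reaching your threshold in about a quarter, and there is no sign of a large right–left difference. A modest difference remains possible, and the scores describe protein at that membrane, without establishing efflux activity or drug response. I would run the protocol as planned.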